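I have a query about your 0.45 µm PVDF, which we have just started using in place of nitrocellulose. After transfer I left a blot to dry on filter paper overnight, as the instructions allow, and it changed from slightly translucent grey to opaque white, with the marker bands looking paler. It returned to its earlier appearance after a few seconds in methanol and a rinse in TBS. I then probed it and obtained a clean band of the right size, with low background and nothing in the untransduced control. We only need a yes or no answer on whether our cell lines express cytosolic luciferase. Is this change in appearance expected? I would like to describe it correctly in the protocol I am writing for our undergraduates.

Yes, this is entirely expected, and your result stands. PVDF is opaque white when dry because air in its pores scatters light, which also makes the markers look paler. Once liquid fills the pores, it turns slightly translucent grey again. Drying does not remove the protein and can help it stay bound. Unlike nitrocellulose, PVDF is too hydrophobic to rewet in buffer alone, which is why it needs the methanol.

For the undergraduate protocol, you could write:

- Handle the membrane by its edges with forceps, and mark the protein side in pencil, since many inks run in methanol.
- Before transfer, wet it in 100% methanol for 15 to 30 seconds, until evenly grey. Rinse in water and soak in transfer buffer for five minutes. Methanol is toxic and flammable, so wear gloves and eye protection and dispense it in a fume hood.
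- To pause after transfer, rinse the membrane in water and dry it on clean filter paper, overnight if convenient. It will turn opaque white and the markers will look paler. This is normal and reversible.
- To continue, rewet it in methanol until evenly grey, rinse in TBS for two to five minutes, and block as usual.
- Keep it wet from blocking onwards, because drying during probing can cause blotchy background.

The thing for students to watch for is a white patch remaining on an otherwise grey membrane. That area has not wetted and needs another dip in methanol before transfer or blocking. A photograph of wet and dry offcuts side by side makes this easy to recognise. If you would rather avoid neat methanol in class, 95 to 100% ethanol also wets PVDF well.

A clean band of the right size that is absent from the untransduced control answers your question about luciferase expression, so there is no need to repeat the blot.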